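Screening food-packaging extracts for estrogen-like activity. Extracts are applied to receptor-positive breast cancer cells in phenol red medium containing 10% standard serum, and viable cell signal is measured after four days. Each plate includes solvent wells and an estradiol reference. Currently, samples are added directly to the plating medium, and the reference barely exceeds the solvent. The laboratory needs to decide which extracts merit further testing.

Call no extract negative until the reference works.

1. Plate about 10,000 cells/mL, because sparse cultures accumulate fewer of the secreted factors that suppress estradiol responses.
2. After overnight attachment, exchange all the medium for fresh medium containing extract, reference or solvent, to clear those factors.
3. Repeat daily in every well. Stronger doses, repeated spikes and added volume remove nothing.
4. Check the reference against unchanged wells before blaming serum estrogen. Evidence is limited and concerns estradiol, so extracts need their own validation.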